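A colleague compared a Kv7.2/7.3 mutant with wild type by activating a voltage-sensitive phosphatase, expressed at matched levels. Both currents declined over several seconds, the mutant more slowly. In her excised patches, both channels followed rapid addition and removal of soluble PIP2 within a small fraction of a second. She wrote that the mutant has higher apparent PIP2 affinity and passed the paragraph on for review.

Her reading is sound. Slow decay can give the wrong affinity ranking when a mutation makes the channel slow to exchange PIP2, so that current lags behind the falling lipid level. Here both channels respond to addition and removal far faster than the phosphatase depletes the membrane. They therefore stay close to equilibrium throughout the pulse, and the one that keeps conducting longer is the one that works at lower PIP2. She should compare decay half-times as usual and keep her conclusion, including the word "apparent."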